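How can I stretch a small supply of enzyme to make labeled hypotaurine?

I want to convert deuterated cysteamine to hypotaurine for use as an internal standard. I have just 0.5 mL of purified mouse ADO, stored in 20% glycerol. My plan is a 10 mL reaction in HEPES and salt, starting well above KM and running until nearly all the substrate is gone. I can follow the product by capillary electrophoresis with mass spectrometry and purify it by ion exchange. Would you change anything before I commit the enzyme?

Your reaction would contain at most 1% glycerol, which is far too little to activate mouse ADO. At 55%, it oxidizes cysteamine about 2.5 times faster at saturation and about seven times faster well below KM. You would benefit from the start, and most of all during the slow finish as the labeled substrate runs out.

1. Aim for 55% (v/v) glycerol, 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. A 10 mL reaction needs 5.5 mL of glycerol in total. Your entire stock would supply 0.1 mL, leaving 5.4 mL to add. Adjust for whatever enzyme you use in the pilot.

2. Run that pilot in tiny volumes. Measure initial hypotaurine formation in triplicate at 0%, your planned 1% and 55%, exchanging a little enzyme into glycerol-free buffer for the purpose. Include no-enzyme blanks, and prepare standards at each glycerol level so that matrix effects do not pass for rate changes.

3. Resist thinning the mixture for easier pipetting. The gain in catalytic efficiency drops to about fivefold at 40% and twofold at 25%. Do not exceed 55% without testing, either.

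4. Leave out sucrose, PEG-200 and bovine serum albumin, since all three inhibit. Thickness alone does not account for the activation. If glycerol works by settling beside the iron and favoring cysteamine binding through both sulfur and nitrogen, that would explain why other thickeners cannot replace it.

5. Mix the full reaction thoroughly before adding enzyme, keep it supplied with air and sample until the product levels off. Record the final glycerol percentage and hold it constant in any runs you compare. Dilute the finished mixture so that it loads easily onto your column.

Once the pilot confirms the gain, put the remaining enzyme into the 55% glycerol reaction.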